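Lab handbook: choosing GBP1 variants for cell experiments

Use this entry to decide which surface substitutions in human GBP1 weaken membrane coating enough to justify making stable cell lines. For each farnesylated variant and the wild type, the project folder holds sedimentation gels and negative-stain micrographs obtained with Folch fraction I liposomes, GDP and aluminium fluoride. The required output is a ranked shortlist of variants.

First establish a wild-type coat on brain polar lipid extract, and rank the variants on that lipid. In Folch reactions even the wild type mostly assembles into free discs and stacks. The existing gels may therefore rank polymer formation, sending the wrong variants into cells.

1. Prepare one stock of 100 nm polar extract liposomes for the whole panel, so that composition stays constant. Folch supplemented with 25% cholesterol is an alternative if polar extract is run beside it. Do not try 10% phosphatidylserine or PI(4,5)P2, as neither makes Folch bind.

2. Set up each reaction with magnesium-containing buffer, 0.5 mg/ml lipid and 10 µM protein. Add GDP to 200 µM, AlCl3 to 300 µM and NaF to 10 mM, then wait 10–15 minutes at room temperature. GTP is unsuitable because its short-lived assemblies could mimic a defect.

3. Replace the gel readout with FRET, since both coats and polymers end up in pellets. Pair Alexa Fluor 488 near the C-terminus with 0.5% rhodamine-PE. Using 495 nm excitation, subtract direct acceptor emission and record the change in I590/(I590 + I520) on activation.

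4. Run the wild type first. The lipid preference is only qualitative and has not held uniformly across laboratories, so confirm a clear rise with your stock.

5. Titrate every protein, because one saturating concentration can conceal weaker binding. The wild type should plateau at roughly 10 µM. Redetermine this whenever the lipids change.

6. Stain tenfold dilutions made with and without liposomes, and examine open areas as well as membranes to identify the product. Coats form a contour-following fringe of about 28 nm. Polymers form discs of about 59 nm or stacks with an 8 nm repeat. Treat these cryo-EM values as approximate in stain.

7. Shortlist variants that lose both FRET and fringe relative to the wild type, because agreement ties the defect to membrane coating.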